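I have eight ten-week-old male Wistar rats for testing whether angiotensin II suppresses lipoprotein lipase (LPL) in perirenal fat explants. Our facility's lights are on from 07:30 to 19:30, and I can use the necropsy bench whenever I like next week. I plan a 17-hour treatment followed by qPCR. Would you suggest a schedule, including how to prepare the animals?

The usual schedule is to leave the rats fed and dissect two or three hours after lights-on, but that risks collecting fat that cannot yet respond. Suppression follows the abundance of phospholipase C β4, which is low at lights-on despite a night of eating and high from mid-light until lights-off. Whether mid-morning tissue responds is unknown.

Book the bench for 13:30, six hours after your lights come on. Euthanize the first rat then and work onward, spreading animals over several afternoons if needed. Provide chow and water even in the waiting cage, and never fast them overnight, since that can remove the response.

Freeze a little fat from each rat, then divide the rest between vehicle and 1 µM angiotensin II. Normalize LPL Ct by subtracting reference-gene Ct, subtract the vehicle value from the treated value to obtain ΔΔCt, and report 2^(−ΔΔCt).

This timing has only limited support. Consider using these rats to compare ΔΔCt at 07:30 and 13:30, and let the variability determine the size of your main cohort.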